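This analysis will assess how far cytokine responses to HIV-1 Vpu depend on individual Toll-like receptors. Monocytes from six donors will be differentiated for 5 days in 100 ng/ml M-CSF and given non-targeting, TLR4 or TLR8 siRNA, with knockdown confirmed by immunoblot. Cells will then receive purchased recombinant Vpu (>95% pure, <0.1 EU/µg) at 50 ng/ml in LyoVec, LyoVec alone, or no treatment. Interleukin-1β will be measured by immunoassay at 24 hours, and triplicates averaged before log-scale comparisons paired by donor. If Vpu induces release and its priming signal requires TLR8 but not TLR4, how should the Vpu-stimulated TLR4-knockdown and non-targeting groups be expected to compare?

The main way TLR4 could enter your experiment uninvited is through endotoxin in the recombinant protein. At 50 ng/ml and below 0.1 EU/µg, though, you are adding less than 0.005 EU/ml, or roughly 0.5 pg/ml of LPS. That is well below the amounts normally used to prime macrophages, and even allowing for lipid delivery, it is unlikely to contribute enough for TLR4 knockdown to remove an appreciable part of the response.

I also considered whether the siRNA itself could stimulate TLR8, which senses RNA, and so prime the cells. Both groups receive siRNA and the same handling, so a misleading difference would need one sequence to be substantially more stimulatory than the other. That is possible but not the likely outcome, and your LyoVec-only and untreated wells would reveal any marked shift in baseline release.

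You should expect the Vpu-stimulated TLR4-knockdown and non-targeting groups to release similar amounts of interleukin-1β, with a donor-paired ratio near one and both above their LyoVec-only controls. TLR8 priming remains intact in both. The reduction should appear in the TLR8-knockdown group, to an extent that depends on how complete the knockdown is.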